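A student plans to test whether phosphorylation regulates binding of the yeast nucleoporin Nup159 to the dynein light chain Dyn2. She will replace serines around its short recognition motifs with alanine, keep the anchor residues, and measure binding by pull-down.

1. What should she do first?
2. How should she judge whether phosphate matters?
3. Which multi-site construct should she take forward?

1. Map the entire stretch Dyn2 holds at each motif, and test substitutions there singly and combined. An alanine outside an anchor weakens human 53BP1's binding to DYNLL1, so check for that risk here.

2. Compare parent and mutants with and without confirmed dephosphorylation. A persisting deficit means the residue itself matters. If only the parent drops, reaching the mutant's level, phosphate probably matters.

3. If a flanking change weakens binding, she should first try sparing those whole stretches, and take that construct forward once it binds normally.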